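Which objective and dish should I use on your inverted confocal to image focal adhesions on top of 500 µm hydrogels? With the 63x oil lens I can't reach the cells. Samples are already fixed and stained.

Turn the gel upside down in a #1.5 glass-bottom dish, so the cells face the coverslip, and keep using the 63x oil lens. Its working distance is typically only 140 to 190 µm, so it cannot focus through a 500 µm gel.

Use a 35 mm dish with a glass window wider than the gel. Add a small drop of PBS or non-hardening mountant, lower the gel onto it without sliding, and wick away the excess so the cells sit close to the glass. A coverslip on top will limit drift and drying. If the gel is bonded to a coverslip, invert the whole thing. PBS is the safer choice because glycerol mountants can shrink hydrogels, and a thin spacer protects very soft samples from being squashed.

Find the cells at low magnification using the nuclear stain, then switch to 63x. Start with a pinhole of 1 Airy unit, pixels of 70 to 100 nm and z steps of 0.3 µm. If an uneven surface leaves cells more than about 20 µm from the glass, a 40x or 63x water immersion lens, if available, will give a sharper image.

If you cannot flip the sample, use a 60x water dipping lens on an upright confocal. A long working distance 20x can reach through a clear gel, but will miss small adhesions.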